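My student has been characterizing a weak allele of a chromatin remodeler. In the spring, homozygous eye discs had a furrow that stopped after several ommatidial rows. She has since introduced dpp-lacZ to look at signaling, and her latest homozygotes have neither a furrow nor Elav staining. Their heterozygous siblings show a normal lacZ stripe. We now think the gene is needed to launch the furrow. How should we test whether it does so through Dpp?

The phenotype changed when dpp-lacZ went in, so test that first. A reporter that healthy siblings tolerate can make a hypomorph's stalled furrow look like failed initiation.

Rear homozygotes and controls, each with and without the reporter, together at one temperature. Compare furrow frequency and Elav-positive area relative to eye field area. If reporter-bearing mutants fare worse, regard that chromosome as an enhancer of your allele. Classify the defect in mutants lacking it, where posterior medial photoreceptors would show that the furrow does launch, and assess Dpp there with phospho-Mad antibody.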